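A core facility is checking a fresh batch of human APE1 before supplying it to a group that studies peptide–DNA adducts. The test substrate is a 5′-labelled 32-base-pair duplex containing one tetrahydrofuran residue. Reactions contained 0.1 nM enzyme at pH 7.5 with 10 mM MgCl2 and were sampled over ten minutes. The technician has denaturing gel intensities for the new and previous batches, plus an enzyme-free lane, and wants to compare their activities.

Keep the standard buffer and compare the initial rates from the gels already in hand.

The calculation follows from how the bands arise. Each incision turns one labelled full-length strand into one labelled fragment. If their intensities are S and P, the fraction cut is f = P/(S + P), which cancels differences in loading. Subtract the enzyme-free value, and multiply by the starting substrate concentration to obtain product concentration. Early on, substrate is barely depleted, so product rises linearly and the rate is v = [substrate]₀ × Δf/Δt. With equal enzyme and substrate concentrations, v(new)/v(previous) gives the relative activity. Use only the linear points, and sample earlier if the reactions finished too quickly.

This reading would mislead if the abasic site carried a peptide-thiazolidine. APE1 barely incises that adduct in 10 mM magnesium, so it would call for a parallel test at pH 6.8 with 0.1 mM MgCl2, longer times and confirmation with a 3′ label. The substrate here is tetrahydrofuran, however, which APE1 cuts readily in standard buffer. Report the ratio and the assay conditions.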